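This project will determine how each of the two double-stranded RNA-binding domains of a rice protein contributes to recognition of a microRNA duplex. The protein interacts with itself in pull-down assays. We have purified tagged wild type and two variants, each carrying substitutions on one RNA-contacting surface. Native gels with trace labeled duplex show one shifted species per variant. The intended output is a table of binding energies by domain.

The natural first move is to fit each curve and calculate ΔΔG = RT ln[Kd(variant)/Kd(wild type)]. We will defer this, because disabling a domain in a self-associating protein can enlarge its RNA complex despite weakening binding. The ratio could then compare different assemblies. This behavior varies even between related proteins and may depend on preparation and buffer, so we will test our own material.

1. We will titrate all proteins side by side from subnanomolar to micromolar concentrations, flagging variant bands that trail wild type.
2. The deciding measurement will be gel filtration of each complex at a minimum of three concentrations covering its binding transition, with protein located by immunoblot. Mass that climbs with concentration will suggest multimerization.
3. Duplex alone will mark free RNA, and protein alone will show whether assembly needs RNA. Light scattering will resolve uncertain stoichiometries.
4. Energies will enter the table only for complexes of matching composition. Other entries will give apparent Kd and size, with isolated domains confirmed as monomers providing a cross-check.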